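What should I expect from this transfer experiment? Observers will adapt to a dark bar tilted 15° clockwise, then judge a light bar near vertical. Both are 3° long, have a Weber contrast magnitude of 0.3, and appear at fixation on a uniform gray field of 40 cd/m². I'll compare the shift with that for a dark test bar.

Switching stimulus class sometimes switches the surrounding scene as well, which can reduce an aftereffect, possibly because adaptation is partly bound to that scene. This is how a gray test field can mask transfer from an illusory contour: the inducing lines vanish, and the test needs similar lines without offsets.

Faint bars like yours are susceptible, but there must be a background difference to act on them. Your adaptor and both tests sit on the same plain field, so there is none.

Expect the ordinary repulsive aftereffect, with a vertical bar looking slightly counterclockwise, and substantial transfer across polarity. Keep the gray display. Measure unadapted subjective vertical for each test bar, counterbalance the adaptation blocks, and compare the two baseline-corrected shifts within observers.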